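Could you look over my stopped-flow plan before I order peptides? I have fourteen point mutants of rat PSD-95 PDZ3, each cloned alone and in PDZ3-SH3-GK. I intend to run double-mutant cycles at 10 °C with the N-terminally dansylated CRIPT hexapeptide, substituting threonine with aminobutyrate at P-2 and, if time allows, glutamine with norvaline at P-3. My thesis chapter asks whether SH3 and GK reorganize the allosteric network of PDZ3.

Run all fourteen cycles in both constructs with the last fifteen residues of CRIPT as well as the last six. The dansylated hexapeptide gives largely opposite coupling signs in these constructs, which looks like wholesale reorganization. On extension, couplings mostly weaken, some strong ones vanish, and the maps become more alike. A second substitution in the hexapeptide would miss that.

Order four dansylated peptides: parent and P-3 norvaline at each length. Drop aminobutyrate, since it makes the long peptide's kinetics too fast for stopped flow. Where PDZ3-SH3-GK is biphasic, pair the fast association and dissociation phases to get Kd.

Calculate coupling as RT ln(r in the mutant / r in wild type), where r is the norvaline peptide's Kd divided by the parent's. Subtract PDZ3 from PDZ3-SH3-GK at each length, replicate several full cycles, and carry the errors through. At 0.1 kcal/mol error per coupling, gaps below about 0.3 are unconvincing.

Whether the added residues or the relocated dye drives the change isn't established, so leave the cause open. Build the chapter on differences that hold with both peptides, and state that they apply to those ligands.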